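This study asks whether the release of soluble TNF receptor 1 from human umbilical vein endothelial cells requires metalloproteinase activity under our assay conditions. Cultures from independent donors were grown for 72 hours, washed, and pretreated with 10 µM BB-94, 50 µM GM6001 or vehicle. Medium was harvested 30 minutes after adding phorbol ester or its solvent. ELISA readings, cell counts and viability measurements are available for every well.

We considered whether the inhibitors could give a misleading negative. That concern applies when receptor accumulates for days from unstimulated cells, where ADAM17-dependent shedding can persist under either drug and stable knockdown must decide. Here the 72 hours were only a growth period. The samples capture 30 minutes of stimulated release, for which these inhibitors are suitable, so we will use the standard comparison.

We will normalize each reading to cell number and average technical replicates within donors. Induced release will be the phorbol value minus the solvent value under the same pretreatment. Fractional inhibition will be 1 − (induced release with drug ÷ induced release with vehicle). We will report the mean and 95% confidence interval for each drug, treating the donor as the unit of replication.

Provided that phorbol raises release in vehicle wells and viability is comparable, clear inhibition by both drugs will be read as metalloproteinase dependence. The conclusion will cover the acute response and will not name an individual enzyme.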